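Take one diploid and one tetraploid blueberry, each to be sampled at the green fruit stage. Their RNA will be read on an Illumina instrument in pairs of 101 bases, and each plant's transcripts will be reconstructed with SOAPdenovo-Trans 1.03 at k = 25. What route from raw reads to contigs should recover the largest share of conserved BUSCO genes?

Sequencing samples transcripts imperfectly, and assembly links the resulting 25-mers. Keeping more sequence therefore keeps both coverage and errors. For Trinity and Trans-ABySS, light trimming usually wins narrowly on completeness. For SOAPdenovo-Trans here, light Skewer trimming roughly halves BUSCO recovery, perhaps through residual errors, perhaps through adapter handling.

It follows that read survival is the wrong target. Apply default Rcorrector, then Trimmomatic's adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, accepting losses approaching a quarter.

The graph also depends on k. With such reads, k = 21 or multiple k-mers can match or top Trinity's completeness, so compare all three.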